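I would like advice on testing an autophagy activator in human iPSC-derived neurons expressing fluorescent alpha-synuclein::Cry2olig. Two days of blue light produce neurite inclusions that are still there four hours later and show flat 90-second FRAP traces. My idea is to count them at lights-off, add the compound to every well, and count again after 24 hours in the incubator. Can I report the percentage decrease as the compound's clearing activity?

That would credit your compound with everything that disappears unaided. A 90-second trace cannot reveal losses spread over hours. Worm TDP-43::Cry2olig inclusions, for instance, can lack FRAP recovery at six hours of darkness but disperse near twelve, and the signal eventually looks mostly nuclear. Evidence across laboratories is mixed, and synuclein could last much longer, so find its untreated lifetime first.

Assign separate vehicle wells to 0, 1, 6, 12, 16 and 24 hours after lights-off, since revisiting a well with blue light may create new clusters. Include matched unilluminated wells and Cry2olig-only wells. Count inclusions per fixed neurite length, checking that the cells remain intact.

The surviving fraction is R(t) = [N(t) − D(t)] / [N(0) − D(0)], with N and D the illuminated and unilluminated means.

Then compare compound with vehicle at the same time point, choosing one where vehicle R is still near one. If that holds at 24 hours, keep your endpoint. If vehicle wells have emptied by then, read earlier. Counts alone will not distinguish degradation from disassembly.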